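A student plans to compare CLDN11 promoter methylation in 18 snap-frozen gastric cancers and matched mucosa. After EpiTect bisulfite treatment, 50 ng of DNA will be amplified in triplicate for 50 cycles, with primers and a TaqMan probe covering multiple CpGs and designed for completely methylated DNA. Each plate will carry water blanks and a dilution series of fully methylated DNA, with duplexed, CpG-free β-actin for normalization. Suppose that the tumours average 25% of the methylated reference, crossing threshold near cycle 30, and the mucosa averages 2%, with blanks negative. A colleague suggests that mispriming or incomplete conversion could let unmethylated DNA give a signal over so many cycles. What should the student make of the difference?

My first thought is what this assay was built for: reasonably intact, well-purified genomic DNA from human tissue. It relies on DNA that denatures and converts fully, with enough amplifiable copies surviving. Snap-frozen stomach should supply both, without formalin damage, and 50 ng is roughly 15,000 haploid genomes before losses.

Could unconverted cytosines mimic methylation? They would have to persist at several CpGs under both primers and the probe, while neighbouring non-CpG cytosines converted normally. With typical conversion around 99%, such molecules should be far too rare to give 25%.

Mispriming worries me little more. Water blanks cannot test it, although converted unmethylated DNA would. But the tumours cross near cycle 30, so the last twenty cycles are irrelevant to their values, and the mucosa should cross only three or four cycles later. Mismatched template would typically appear much later still, and would also have to bind the probe. Even if the entire mucosal 2% were background, identically treated tumours would need about twelve times as much artefact to explain their signal.

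I would read the difference as real CLDN11 promoter hypermethylation in these cancers, with roughly twelvefold more densely methylated copies on average than in matched mucosa.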